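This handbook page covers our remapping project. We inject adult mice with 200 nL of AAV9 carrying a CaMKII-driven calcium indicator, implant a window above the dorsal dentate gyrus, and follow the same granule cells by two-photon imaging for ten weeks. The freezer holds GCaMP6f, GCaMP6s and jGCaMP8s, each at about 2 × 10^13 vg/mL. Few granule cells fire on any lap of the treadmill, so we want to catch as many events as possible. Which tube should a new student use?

1. Take the GCaMP6f, although it misses more small events. Strong expression of GCaMP6s or jGCaMP8s in granule cells can cause generalized seizures, and that risk outranks sensitivity. GCaMP6f rarely does so.
2. Test dilutions in implanted mice for all ten weeks, and keep the weakest that gives usable signals, because the risk grows with dose.
3. Record 24–48 hours of EEG, EMG and video weekly in these pilots. Seizures typically cluster 6–8 weeks after injection, possibly sooner with implants, and then subside. The evidence is limited, so check even GCaMP6f.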